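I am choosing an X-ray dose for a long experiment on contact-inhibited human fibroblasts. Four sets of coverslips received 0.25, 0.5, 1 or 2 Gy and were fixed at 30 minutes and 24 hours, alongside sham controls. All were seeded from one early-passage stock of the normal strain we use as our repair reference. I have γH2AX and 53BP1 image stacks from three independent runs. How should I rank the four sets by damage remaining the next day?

Count the foci and rank the sets by their excess over sham at 24 hours.

Foci can give the wrong order when different genotypes are compared, because a mutant may lose both markers while keeping its breaks. That calls for a physical break assay on every line. Your coverslips all carry the same normal strain, so no genetic difference in marking separates the groups. The few breaks left a day after these doses are also generally below neutral comet sensitivity, which makes foci the appropriate readout.

1. Code the image files so that the scorer cannot tell the dose, and confirm that acquisition settings were constant within each run.
2. Outline nuclei using the DNA stain. Exclude overlapping nuclei and those cut by the image edge, and record apoptotic-looking ones separately.
3. Set focus size and intensity thresholds using sham and irradiated examples, then hold them fixed across that run.
4. Count spots positive for both markers through the whole stack. Start with about 100 nuclei per sample, and score several hundred where foci are rare.
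5. For each run, dose and time, subtract the matched sham mean from the irradiated mean to get excess foci per nucleus.
6. Rank by the 24-hour excess. Also divide it by the 30-minute excess to give the fraction of foci remaining. Inspect the early 2 Gy images for merged spots, since undercounting there would inflate that fraction.
7. Plot the three run means for each dose with their average and uncertainty. Treat the run as the replicate, and leave doses tied if you cannot distinguish them.

Report the values as residual foci per nucleus, and choose the dose that leaves the level your longer experiment needs. The lowest doses may be indistinguishable from sham by then.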